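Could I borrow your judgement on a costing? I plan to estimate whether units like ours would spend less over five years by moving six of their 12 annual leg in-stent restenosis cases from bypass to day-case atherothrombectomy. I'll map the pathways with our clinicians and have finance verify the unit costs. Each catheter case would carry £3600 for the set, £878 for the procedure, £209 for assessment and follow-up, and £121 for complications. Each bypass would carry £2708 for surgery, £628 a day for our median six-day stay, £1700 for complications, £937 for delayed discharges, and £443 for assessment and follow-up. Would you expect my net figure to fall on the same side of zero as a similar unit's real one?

A costing like this multiplies the difference per patient by the cases moved, so its sign depends on which pathway is dearer. Yours total £4808 for the catheter and £9556 for bypass, a gap of £4748. Could another unit's shorter stay reverse that? At three days the gap is still £2864, and even with all six days removed, bypass costs £980 more. Length of stay therefore changes how much is saved, but cannot by itself turn the saving into a loss.

So yes, I'd expect a similar unit to land on the same side of zero. Your 30 cases save roughly £142,000 before discounting, though the amount will vary between units.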